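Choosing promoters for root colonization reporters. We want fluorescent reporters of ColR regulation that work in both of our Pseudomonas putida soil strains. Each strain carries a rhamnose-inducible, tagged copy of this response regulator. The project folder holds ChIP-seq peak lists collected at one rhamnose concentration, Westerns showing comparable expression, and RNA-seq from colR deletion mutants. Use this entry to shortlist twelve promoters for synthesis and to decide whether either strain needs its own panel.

Do not order from the present overlap. Equally abundant regulators can differ about fivefold in phosphorylated fraction, concealing usable promoters in either strain. Steps 1 to 3 matter most.

1. **Set two doses.** Choose one that gives clean peaks or restores regulation and another about fourfold higher. Verify increased protein by Western, since induction can saturate.
2. **Measure phosphorylation in every condition.** On Phos-tag gels, divide shifted signal by shifted plus unshifted signal. Keep extracts cold and unboiled to preserve phospho-aspartate, and include a heated control. Fraction times abundance roughly indicates which strain needs more inducer, but is not a validated normalization.
3. **Sequence both strains at both doses.** Process ChIP replicates in parallel with untagged and uninduced controls. The dose that reveals sites in one strain may raise background in the other.
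4. **Rebuild the shared list.** Require enrichment above four and an irreproducible discovery rate below 0.05 throughout. Accept sites passing in each strain at either dose, and retain the separate lists to show dose dependence.
5. **Examine individual enrichments.** Separate promoters from other sites, because low phosphorylation can weaken promoter binding while increasing the peak count. Relax the enrichment cutoff for missing sites. Widespread weak peaks that strengthen with induction suggest an activity difference, as can opposite shifts between the two classes. Try another dose if signal remains poor.
6. **Challenge apparent specificity.** Induction may not close the gap, so map binding in a kinase-deficient mutant of the more phosphorylated strain. Search unexplained cases for gene loss or promoter changes.
7. **Shortlist using the RNA-seq.** Only a minority of bound promoters may be regulated. Favor shared, ColR-dependent promoters bound at low induction, because high induction shows only the capacity to bind. Build separate panels only if too few qualify.

Support for two doses is limited and correlational, and experience elsewhere is mixed. Test a few reporters in both strains at native ColR levels before placing the full order.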